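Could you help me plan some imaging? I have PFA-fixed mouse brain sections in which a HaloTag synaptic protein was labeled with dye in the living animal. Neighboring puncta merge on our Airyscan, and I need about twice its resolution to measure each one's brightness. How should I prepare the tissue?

These signals come from dye bound to protein, so when you expand the tissue, softening with hot SDS or protease can release dye. Skip softening.

Anchor for 1 hour in 0.033 mg/ml acryloyl-X. Polymerize in 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide, then give three 1-hour washes in pure water. Intact sections in this gel swell only about twofold, normally without cracking. PBS would cost resolution.

Results vary between labs, so check one section's expansion, integrity and summed fluorescence first.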